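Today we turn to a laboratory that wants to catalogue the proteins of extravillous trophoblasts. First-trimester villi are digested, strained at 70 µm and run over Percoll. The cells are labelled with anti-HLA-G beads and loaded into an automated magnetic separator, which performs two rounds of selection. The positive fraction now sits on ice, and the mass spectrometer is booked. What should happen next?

Before you add lysis buffer, go to the microscope. The separator retains magnetically labelled objects, whether or not they are single cells. Digested villi shed pieces of syncytiotrophoblast that stain weakly for HLA-G and can follow your cells through every step I have described. Once they are dissolved, the spectrometer cannot tell you which object supplied a peptide. And because the pieces are bulky, a few contribute a disproportionate amount of protein.

So add Hoechst to a drop and examine several hundred objects. You want the small cells with a single nucleus. Large bodies with many nuclei must come out, and you can lift them from a thinly spread suspension with a micropipette.

For proteomics, you may have too much material to pick through. In that case, measure both populations and try a mesh between their sizes, around 20 µm. A 40 µm mesh lets the smaller pieces through. Filtration is unvalidated here and may cost you large trophoblasts, so inspect both what passes and what stays behind. Only then should you wash and lyse.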